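Can a preservative distort a measurement? In one antibody test of vaccine potency, thimerosal follows the sample onto the detection plate and weakens the signal, possibly by damaging reagents there. Preservative-free standards escape this, so comparison misleads. Whatever accompanies a sample can act on the reaction used to judge it.

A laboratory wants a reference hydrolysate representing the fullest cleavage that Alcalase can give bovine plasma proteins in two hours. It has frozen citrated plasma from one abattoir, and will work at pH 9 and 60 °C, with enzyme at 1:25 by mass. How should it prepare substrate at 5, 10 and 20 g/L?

Here too a mixture enters a sensitive reaction, which responds to all its ingredients. Plasma's small solutes correspond to the preservative, and Alcalase digestion to the plate reaction. Even at 5 g/L they lower measured hydrolysis by about a third, so the reference would fall short. A vaccine analyst can match the standard's formulation, but matching cannot reveal what unhindered proteins would reach.

The solutes must be removed. Dialyse the plasma cold against distilled water through a 14 kDa membrane, changing the water until it stays near 1 µS/cm. Remeasure protein, and calculate dilutions and enzyme doses from that value. Expect a degree of hydrolysis near 19% at all three loadings.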